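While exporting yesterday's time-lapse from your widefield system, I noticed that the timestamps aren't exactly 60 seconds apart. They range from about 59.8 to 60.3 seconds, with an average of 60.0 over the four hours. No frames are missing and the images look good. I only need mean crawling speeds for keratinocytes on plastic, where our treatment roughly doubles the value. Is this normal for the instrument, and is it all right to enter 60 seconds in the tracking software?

Yes, that is normal, and entering 60 seconds is fine. Small timing variations come from software scheduling, stage movement and autofocus. Your worst interval is off by only 0.5%, and because the average is 60.0 seconds, the errors essentially cancel in mean speed. They are negligible beside a twofold treatment effect.

Just check that the tracking software has the right time unit and the correct pixel size for your objective and binning, since exports sometimes lose that calibration. Then go ahead with the same settings for both groups.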